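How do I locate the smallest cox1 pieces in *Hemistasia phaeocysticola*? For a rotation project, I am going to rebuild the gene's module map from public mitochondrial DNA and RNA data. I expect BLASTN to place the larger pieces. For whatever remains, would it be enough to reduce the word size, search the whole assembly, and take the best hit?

No. A very short query gets chance hits all over an assembly, and its true source may score poorly if the RNA was edited. Start beside the pieces you have already placed. Some seemingly separate bits of this very transcript fit there once A-to-I and C-to-U editing is taken into account, which suggests that they are ends of ordinary modules.

Put the two bordering modules in the transcript's direction and continue each alignment across the gap using its own genomic flank. Treat G in the cDNA over genomic A, and T over genomic C, as agreement. Permit known DNA variants too, and a run of up to about 50 extra Ts for uridines added to the upstream module. Then shuffle each flank many times and redo the comparison. Move a boundary only if the unshuffled flank stands well clear of those scores, and never place a few nucleotides on alignment alone.

If neither side wins, do your global search, with the same allowances and including the raw DNA reads. Call a separate module when you have a unique locus with its own precursor, and until then list the stretch as unplaced.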